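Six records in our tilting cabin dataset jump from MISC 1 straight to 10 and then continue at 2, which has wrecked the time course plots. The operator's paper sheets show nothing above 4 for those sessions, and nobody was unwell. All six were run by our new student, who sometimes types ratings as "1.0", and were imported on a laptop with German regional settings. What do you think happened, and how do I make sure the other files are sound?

Almost certainly the import read "1.0" as 10. German settings use the comma for decimals and the point for thousands, and some importers simply discard the point. A sequence of 1, 1, 2 fits the paper sheets, whereas MISC 10 means vomiting.

To confirm it, open an original file in a text editor and import a copy on that laptop. If the original says 1.0 and the result is 10, you have the cause. If it already says 10, the change happened during entry or saving, so restore those values from paper. Otherwise, reimport from the untouched originals with the decimal separator set explicitly. Either way, log the corrections.

For the other files, read the ratings as text, list every distinct entry, and compare them with the imported values. Flag anything that isn't a whole number from 0 to 10, any missing value, and any jump of three or more points. A range check alone would catch "2.0" becoming 20, but miss these tens or "0.5" becoming 5. Check all sessions involving that student or laptop against paper, plus about a tenth of the rest. Look at the other decimal columns too, since tilt angle, frequency and time could have been inflated or turned into dates.

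To stop it recurring, restrict the entry field to integers and have everyone use one import script. Then regenerate the plots and any derived peaks, means or times to threshold.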